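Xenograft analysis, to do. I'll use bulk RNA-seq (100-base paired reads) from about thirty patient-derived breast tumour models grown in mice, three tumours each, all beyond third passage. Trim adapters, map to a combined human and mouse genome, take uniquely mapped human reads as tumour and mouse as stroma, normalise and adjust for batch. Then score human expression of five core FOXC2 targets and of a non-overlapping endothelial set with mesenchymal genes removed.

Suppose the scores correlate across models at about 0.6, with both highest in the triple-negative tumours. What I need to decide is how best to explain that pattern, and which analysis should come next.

I'd first ask whether your high-scoring tumours simply contain more vessels. Human stroma is generally replaced by mouse within the first few passages, so surviving patient endothelium is unlikely to explain a pattern across thirty models. Misassigned mouse reads wouldn't cancel if vascularity differed by subtype, but unique mapping of paired 100-base reads separates the species well. Leakage should matter only for unusually conserved genes with almost no human expression.

Triple-negative tumours also differ from the others in many ways besides FOXC2 activity. Your separate gene sets and removal of mesenchymal genes deal with the obvious built-in correlation, although subtype could still contribute to the 0.6. That limits the causal claim without changing which cells express the genes.

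The best explanation is that the carcinoma cells themselves express an endothelial-like programme associated with FOXC2 activity, most strongly in triple-negative models. This is consistent with vasculogenic mimicry, though it doesn't demonstrate channels. Next, test the association on model averages with subtype as a covariate. Then examine high- and low-scoring tumours for PAS-positive, mouse-CD31-negative channels lined by human cells and containing red cells. FOXC2 knockdown would subsequently test whether it drives the programme.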